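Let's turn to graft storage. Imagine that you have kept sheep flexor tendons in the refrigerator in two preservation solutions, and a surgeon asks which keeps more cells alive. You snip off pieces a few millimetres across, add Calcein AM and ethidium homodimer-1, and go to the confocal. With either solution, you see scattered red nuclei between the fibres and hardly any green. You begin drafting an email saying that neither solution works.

Before you send it, what would a tendon harvested this morning look like? You need that control for each region you sample. A killed tendon won't help, because it lacks green whether or not your green dye works.

In the disc's outer annulus, another densely collagenous tissue, calcein misses living cells even in small pieces, probably because it penetrates badly. Ethidium still labels the dead. Healthy tissue can therefore score under 5% when it should score around 90%.

So stain fresh tendon. If it reads above roughly 85%, you need no digestion. If it reads low, pretreat samples and controls with Collagenase P, 1 mg/mL in serum-free, high-glucose DMEM, for an hour at 37°C. Follow with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1, serum-free, for an hour at 37°C in the dark. Wash twice, image at once, and divide green by green plus red.

This recipe rests on limited bovine disc work, so revalidate it. Fresh tendon must read high, killed tendon near zero, and digestion shouldn't reduce the killed tendon's red count.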